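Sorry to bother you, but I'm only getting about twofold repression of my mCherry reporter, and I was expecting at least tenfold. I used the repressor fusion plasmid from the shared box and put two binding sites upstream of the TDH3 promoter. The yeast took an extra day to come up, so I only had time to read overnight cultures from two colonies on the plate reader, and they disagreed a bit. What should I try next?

My best bet is site placement, since TDH3 is very strong and hard to repress from far upstream. First, though, repeat the measurement, because mCherry is stable and saturated overnights can hide repression.

Grow six colonies, including small ones, in selective medium, keeping them in log phase for six to eight doublings. Compare with empty vector, subtract a nonfluorescent strain, and normalise to OD. Use cytometry if you can, as a bright subpopulation suggests plasmid loss.

Meanwhile, sequence the shared plasmid to confirm that it's intact and matches your sites. The slow growth could mean toxicity, so if only small colonies repress well, try integrating the repressor under a weaker or inducible promoter. If it's Zif268 fused to Tup1 or Sin3, switch to TetR-Tup1 and tet operators instead. Those Zif268 fusions can stall growth even at moderate expression, probably through off-target silencing.

If everything stays at twofold, move the sites beside the TATA box or try a weaker promoter such as ADH1.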